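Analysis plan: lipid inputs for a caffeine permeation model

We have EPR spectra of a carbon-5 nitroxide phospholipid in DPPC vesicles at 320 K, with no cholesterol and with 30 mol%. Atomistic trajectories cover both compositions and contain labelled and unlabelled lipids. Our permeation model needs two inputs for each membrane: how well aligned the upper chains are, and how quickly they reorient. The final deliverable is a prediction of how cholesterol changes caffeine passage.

Both inputs will come from the unlabelled lipids, as separate fitted quantities. In simulated fluid DPPC, expect cholesterol to raise upper-chain order strongly while barely changing the segment's correlation time. The nitroxide slows about twofold, so scaling by its response would build a false delay into the permeation model. A cone model with a fixed diffusion coefficient would build in a false acceleration.

1. We will define the host axis u as the normalised cross product of the two C–H bonds at sn-2 carbon 5, using the two N–C bonds for the probe.
2. We will compute C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, where P2(x) = (3x² − 1)/2.
3. After confirming a plateau, we will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
4. The model will receive each composition's host order S and effective time wτ1 + (1 − w)τ2.

Findings differ between laboratories, so the unchanged time needs testing here. The analyst should check host times against NMR relaxation, and predicted probe spectra against our EPR.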